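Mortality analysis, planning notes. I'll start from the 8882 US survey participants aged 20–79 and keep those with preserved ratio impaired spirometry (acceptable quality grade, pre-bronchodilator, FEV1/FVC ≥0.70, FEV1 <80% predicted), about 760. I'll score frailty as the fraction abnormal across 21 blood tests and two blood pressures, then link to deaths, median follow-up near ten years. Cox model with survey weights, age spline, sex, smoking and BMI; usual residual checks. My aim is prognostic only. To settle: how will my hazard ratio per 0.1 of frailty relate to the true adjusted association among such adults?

Let's follow a blood cell from the arm to the analyser. While it waits, it consumes glucose and may leak potassium, so the tube can drift from the participant's state. To distort our ratio much, that drift would have to flip several of 23 items in many people. With standardised survey processing, we would expect only occasional flips, each worth about 0.04 and unrelated to later death. Day-to-day variation also blurs lifelong frailty, but our predictor is the score measured at one visit, so that noise belongs to its real prognostic performance.

We might also worry that fixed spirometry cut-offs select differently by age, excluding some healthy older people and admitting some younger people with obstruction. That would matter if we generalised to another definition. Here the cut-offs define our target population, they are not part of the frailty score, and we model age flexibly.

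So we should expect our hazard ratio per 0.1 to approximate the true adjusted association among such adults, with no substantial built-in bias. Its precision will depend on the number of deaths among the 760, with survey strata and clusters included in the variance. Unmeasured illness would limit a causal claim, but leaves our prognostic reading intact.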